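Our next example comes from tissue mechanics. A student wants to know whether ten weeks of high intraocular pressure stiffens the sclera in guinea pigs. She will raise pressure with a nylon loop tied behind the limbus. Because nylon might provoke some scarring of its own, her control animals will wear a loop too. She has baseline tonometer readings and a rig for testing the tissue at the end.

What she needs is a control with nylon but no added load, and she should tie it so loosely that it looks unfinished. With the knot complete, there should be open space between the exposed thread and the conjunctiva. If the thread hugs the surface, she ties it afresh.

Why be so fussy? In rats, even fully grown ones, a loop that simply rests on the eye can bring on persistent hypertension within three to five weeks. Forceps pass beneath it and the first pressure is normal, so neither check warns you. She could be comparing two sets of pressure-loaded scleras.

Whether guinea pigs do the same is uncertain, and no gap size is established. She should photograph a few trial loops, monitor them for five weeks or more, and imitate the successful ones.

Then she verifies every animal with weekly awake tonometry, at a consistent hour, for all ten weeks. She chooses her rule in advance, say at least 80% of control readings under 20 mmHg, adjusted to guinea pig baselines. She also examines individual trends and reports which animals failed.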